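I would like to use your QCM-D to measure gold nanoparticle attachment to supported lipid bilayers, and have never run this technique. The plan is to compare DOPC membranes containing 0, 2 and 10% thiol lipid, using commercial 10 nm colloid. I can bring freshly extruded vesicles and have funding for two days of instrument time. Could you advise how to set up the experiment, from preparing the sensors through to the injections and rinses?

Check your vesicles' zeta potential first. Anionic thiol lipids such as DPSH make membranes repel citrate gold in low salt, so more thiol could give less binding. If yours are negative, also bring a series with 25% cationic DOTAP by mass. That amount suits vesicles but may need adjusting for supported bilayers, so try both series before committing to replicates.

Use silica-coated sensors, form each bilayer by vesicle fusion, and run the three compositions in parallel if the channels allow. Spend the first morning getting good bilayers, then aim for three replicates in the remaining time, allowing about three hours per run.

Soak the sensors in 2% SDS for 30 minutes, rinse with water, dry with nitrogen and give them 10 to 15 minutes of UV-ozone just before mounting. Bring vesicles extruded at 50 nm, plus 10 mM HEPES, pH 7.4, both with and without 150 mM NaCl. Degas the buffers and bring them to the measurement temperature, since bubbles are the commonest cause of lost runs.

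At 25 °C and 50 to 100 µL/min, establish a flat baseline in the salty buffer, then inject vesicles at 0.1 mg/mL. The frequency should dip and recover as they rupture, settling near −25 Hz after overtone normalisation, with dissipation below about 0.5 × 10⁻⁶. DOTAP vesicles may skip the dip. Rinse for ten minutes. Much larger shifts mean intact vesicles, most likely with 10% thiol lipid. Adding 2 mM calcium chloride during deposition often helps, but rinse it out thoroughly.

Switch to the salt-free buffer and take a new baseline, because citrate gold aggregates in saline. Dilute the colloid to about 2 to 5 nM, matching that buffer, and check that it stays red. Inject for 30 to 60 minutes, then rinse for 20, allowing about 3 mL of gold suspension per channel at 50 µL/min. Clean with SDS and water between runs, and bring spare sensors in case gold remains.

Compare the shifts remaining after rinsing. For 5 MHz sensors, each hertz represents about 17.7 ng/cm², including coupled water, provided dissipation stays low. Plain DOPC can bind some citrate gold and DOTAP attracts it strongly, so treat each series' thiol-free membrane as your background, and use less DOTAP if it masks the thiol's effect. If nothing binds, try 10 to 20 mM NaCl and check the thiols with Ellman's reagent. Before booking, confirm that your colloid is citrate-stabilised and your lipid's thiol is unprotected.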